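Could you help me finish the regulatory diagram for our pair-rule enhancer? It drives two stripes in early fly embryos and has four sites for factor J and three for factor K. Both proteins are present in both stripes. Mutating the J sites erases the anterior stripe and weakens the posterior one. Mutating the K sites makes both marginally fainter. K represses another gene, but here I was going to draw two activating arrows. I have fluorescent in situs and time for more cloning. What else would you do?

Spend the cloning time on a reporter with all seven sites mutated, and leave both arrows out until you have seen it. J could be stopping K from repressing. Losing J sites would then unleash K, whereas losing K sites alone would do little, just as you observe. A J knockdown would lower expression under either model.

1. Stain the wild type, both single mutants and the new double in one batch. Normalize to a co-stained reference, since setting each embryo's maximum to one hides changes in overall level. Keep the two stripes separate throughout.

2. Work out K mutant minus wild type, then double minus J mutant. This is the deciding comparison. If the first is about zero or a little negative and the second is clearly positive, draw a bar from K to the enhancer and a bar from J onto that repression. J may activate as well. If both are positive, draw activator J opposed by ordinary repressor K. If nothing is rescued, J can remain a provisional activator, though it might counter a repressor you haven't tested.

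3. Test directness by misexpressing K ventrally with each of the four reporters. In every embryo, take the normalized stripe peak in exposed cells minus that in unexposed cells. Compare with control embryos by a rank test, aiming for 10 to 25 per group. Counter-repression predicts that K represses once J sites are gone and stops when its own sites are gone too. A response that persists without K sites is probably indirect.

4. Map your substitutions onto overlapping predicted and footprinted sites. A broader rescued stripe may mean you hit another repressor's site. Put little weight on the marginal dimming, which could change with the fragment used.

5. Label the diagram "J sites" until independent evidence identifies the protein. Examining the endogenous stripes in J mutant embryos is a useful check.

The support for this approach comes from reporters of one enhancer, so neither the mechanism nor its frequency is established. Your double mutant will test whether it applies here.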